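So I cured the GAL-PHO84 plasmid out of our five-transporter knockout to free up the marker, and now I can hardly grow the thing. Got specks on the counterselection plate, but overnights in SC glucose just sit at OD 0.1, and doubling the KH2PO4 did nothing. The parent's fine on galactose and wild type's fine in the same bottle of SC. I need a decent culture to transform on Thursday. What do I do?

Add 1 mM filter-sterilized glycerol-3-phosphate (G3P) to your SC glucose, and start the parent as a backup. The GAL-PHO84 plasmid was keeping the strain alive, and G3P is an organic phosphorus source it can use without those five transporters. The specks probably grew on stored phosphate and leftover Pho84. Your SC is fine, and neither extra phosphate nor galactose will give you a usable cured culture. Anything that takes off without G3P is likely to be a suppressor or to have kept PHO84, so don't use it.

Streak and inoculate several specks with G3P today, and check that they have lost the marker and still fail on plain SC. They may recover slowly, so decide on Wednesday. If they are growing well, transform them as below, using SC glucose with G3P for the culture and keeping G3P in the selection plates.

Start the parent today in selective SC with 2% galactose and no glucose, and have a healthy overnight going on Wednesday. On Thursday, dilute to OD600 0.2 in 50 mL of YP galactose and harvest at 0.6 to 0.8, allowing six to eight hours or more. Setting up a few different dilutions on Wednesday night improves your odds of having one ready in the morning. Do a standard lithium acetate/PEG transformation with 0.5 to 1 µg of plasmid, plate on galactose selecting for both plasmids, and allow three to five days at 30°C.

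Using the parent needs your construct on a different marker. If it isn't, you can change the marker during the same transformation. Cut the plasmid within its marker gene and cotransform a PCR product of a marker that is free in your strain, with 40 bp ends matching the backbone on either side. Verify the resulting clones, since the resident plasmid may share that backbone. Otherwise, subclone and accept a few days' delay.

You usually don't need to cure at all, because glucose represses GAL-PHO84 and gives you the uptake-deficient background for testing a constitutively expressed gene. If you cure again, before or after your construct is in, put 1 mM G3P in the counterselection plates so that cells without a working transporter, including your empty-vector control, can grow. Another way to free that marker long term is to integrate GAL-PHO84 into the genome first and then cure on galactose.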